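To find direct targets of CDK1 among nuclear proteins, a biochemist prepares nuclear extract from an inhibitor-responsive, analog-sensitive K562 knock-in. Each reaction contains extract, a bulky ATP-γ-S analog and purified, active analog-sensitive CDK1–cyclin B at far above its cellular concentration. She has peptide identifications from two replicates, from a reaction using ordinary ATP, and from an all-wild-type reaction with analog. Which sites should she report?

Label accumulates at a site at a rate that depends on active enzyme and available substrate. When a native locus supplies all the enzyme, labeling may stay below detection even though inhibition works. That calls for expressing more analog-sensitive kinase and verifying that it binds its cyclin. These reactions already contain abundant, active, assembled enzyme, so that shortage does not apply, and standard subtraction is appropriate.

An observed peptide reflects CDK1 labeling, analog use by other enzymes, nonspecific capture or a sporadic identification. Each unwanted source implies one step.

1. Sporadic identifications seldom repeat, so she keeps only sites seen in both replicates.
2. Other enzymes also operate in the wild-type reaction, so she discards its sites.
3. Nonspecific capture also occurs with ordinary ATP, so she discards those sites too.

She reports the remainder as candidates after checking for familiar substrates such as lamins. Concentrated kinase in extract can reach proteins it normally would not, so physiological claims need support from inhibitor-treated cells, and key targets need testing with purified components. Unobserved proteins remain undecided.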